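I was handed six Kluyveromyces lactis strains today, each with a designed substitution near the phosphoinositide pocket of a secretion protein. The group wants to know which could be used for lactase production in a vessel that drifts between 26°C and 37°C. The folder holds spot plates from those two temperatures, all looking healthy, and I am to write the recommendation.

I can't approve a range from its ends. Heat might raise the lipid's level enough to rescue weak binding at 37°C while leaving a failure slightly below it. The precedent is only a few baker's yeast alleles, so I need to check our species directly. I'll spot all six beside wild type at 26, 30, 35, and 37°C, verify the incubators, and repeat any dip followed by recovery. Each strain will be judged where it does worst. Until then, my entry reads, "These grow at both endpoints, and intermediate temperatures are untested."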